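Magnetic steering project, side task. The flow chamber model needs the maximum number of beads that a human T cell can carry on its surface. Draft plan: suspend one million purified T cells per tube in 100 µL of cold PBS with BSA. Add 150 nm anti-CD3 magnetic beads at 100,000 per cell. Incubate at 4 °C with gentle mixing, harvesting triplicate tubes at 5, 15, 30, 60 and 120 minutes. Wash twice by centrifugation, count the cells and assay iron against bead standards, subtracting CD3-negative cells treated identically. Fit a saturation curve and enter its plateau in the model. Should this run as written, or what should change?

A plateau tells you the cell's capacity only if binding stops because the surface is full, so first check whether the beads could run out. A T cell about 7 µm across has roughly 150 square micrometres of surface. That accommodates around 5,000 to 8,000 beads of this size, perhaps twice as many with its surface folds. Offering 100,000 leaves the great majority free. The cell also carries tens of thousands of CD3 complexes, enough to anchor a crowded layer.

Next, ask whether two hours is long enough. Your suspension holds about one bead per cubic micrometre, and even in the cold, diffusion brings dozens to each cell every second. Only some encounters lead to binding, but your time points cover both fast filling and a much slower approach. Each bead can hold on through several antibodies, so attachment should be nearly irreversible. None of this establishes that the beads left free are as able to bind as those that stuck. The excess was calculated by counting particles, yet each particle carries its own number of working, outward-facing antibodies. If the cells take the best ones first, binding can fade while both beads and space remain plentiful. A good curve fit would not distinguish that from a full surface. Replacing the suspension would, because only cells with room left could take up more.

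How much this matters cannot be calculated from your numbers. The size comes from limited experimental evidence: a single incubation can level off near half the load that repeated ones reach, although the cause is unsettled. About three rounds tend to suffice, and comparing successive rounds will show whether that holds for you.

Change the plan, since one incubation may substantially underestimate capacity. Incubate for 30 minutes at 4 °C, pellet, discard the supernatant and add fresh beads, harvesting parallel tubes after each of five rounds. Subtract CD3-negative cells given the same rounds, and use the value at which loading stops rising.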